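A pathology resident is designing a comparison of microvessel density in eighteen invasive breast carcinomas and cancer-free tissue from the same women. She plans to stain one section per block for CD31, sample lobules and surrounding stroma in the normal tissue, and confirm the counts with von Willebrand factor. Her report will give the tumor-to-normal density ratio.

**Question 1. Why could her two stains agree and still give a misleading ratio?**

Both can pass over the same vessels. Normal lobules contain a distinct capillary endothelium that is rich in CD36 and can be negative for both of her markers in sections. Vessels in invasive carcinoma stain for CD31 and seldom for CD36. Any omissions therefore fall mainly on the normal side and enlarge the ratio.

**Question 2. What should she do before staining the whole series?**

She should test her own assay, since the outcome is not uniform between laboratories. A few normal and tumor sections need a combined CD36, laminin and CD31 stain, with CD31 at both routine and increased sensitivity. Controls without primary antibody set the cutoffs.

To be accepted, a CD36-only structure needs a laminin sheath and at least one of three features: a lumen, red cells in single file or continuity with a CD31-positive vessel. She should discard adipocytes by appearance, add vimentin to rule out CD31-positive plasma cells, and treat a vessel and its pericytes as one unit. She then compares CD31 counts with either-marker counts, keeping stroma within lobules separate from stroma between them.

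**Question 3. Suppose that, even with her better CD31 stain, a quarter of validated normal vessels and none of the tumor vessels were CD36-only. What would follow?**

With m as the CD36-only share of vessels, and assuming the pair of markers finds them all, the inflation is (1 − m in tumor) / (1 − m in normal). Here that is 1/0.75, or about 1.33, so an apparent doubling would correspond to a 1.5-fold difference.

A CD31 stain that found nearly every capillary could have been used alone. With a quarter of normal vessels missing, she should default to counting validated vessels with either marker in all eighteen pairs, and report the CD36-only, CD31-only and double-positive shares with total density.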